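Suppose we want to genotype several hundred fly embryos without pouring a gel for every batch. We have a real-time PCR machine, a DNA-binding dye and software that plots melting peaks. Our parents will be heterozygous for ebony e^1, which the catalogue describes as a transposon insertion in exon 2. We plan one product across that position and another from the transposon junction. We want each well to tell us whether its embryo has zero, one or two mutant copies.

This design assumes that the mutant chromosome cannot make the normal product. For e^1, that assumption is unsafe. Dark homozygotes can give a wild-type-sized product across the annotated site. Without a junction peak, you would probably call everything wild type. With one, you would confuse homozygotes with heterozygotes.

Laboratories have had mixed results, so begin with your own stock. Amplify across the site in dark homozygous adults and run one gel. If you see the normal band, abandon this design. The flies are still mutants, but their lesion is unresolved.

If you simply need loss of ebony function, the best move is to use e^11, which has a confirmed deletion of about 500 bp.

First, compare overlapping amplicons across the gene in mutant and wild-type adults, and sequence the shortened product.

Second, place primers outside both breakpoints. A normal product of length L becomes about L − 500, so 750 bp becomes about 250 bp.

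Third, run all three known genotypes using your embryo extraction. Match the melting peaks to gel bands, because different lengths do not guarantee different melting temperatures. Heterozygotes must show both products, and the short one can dominate. If the peaks do not separate, score by gel.

Fourth, check that intercross offspring approach 1:2:1.

Fifth, if you need evidence that the gene product is gone, do a western blot. Ebony protein is undetectable in e^11, but its mRNA can be elevated, so measuring transcript on this same machine could make you discard a good stock.

Changing alleles may change the biology, so outcross to your control background for about six generations and confirm key phenotypes by RNAi.

If you must keep e^1, sequence both parental stocks, find a tightly linked polymorphism, and validate it on known genotypes. At larval stages you can also follow a visible balancer, remembering that many balancers carry ebony mutations themselves.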